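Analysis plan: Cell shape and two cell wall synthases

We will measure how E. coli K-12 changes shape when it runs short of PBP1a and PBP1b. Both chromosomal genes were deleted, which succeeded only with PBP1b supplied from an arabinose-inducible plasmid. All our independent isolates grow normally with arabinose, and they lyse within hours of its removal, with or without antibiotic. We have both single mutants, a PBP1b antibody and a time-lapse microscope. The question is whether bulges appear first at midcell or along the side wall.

Most people would wash out the arabinose and film the cells as the protein runs down, and that is the right design here.

It can mislead when the only evidence of lethality is a failure to recover the mutant. Biased recombination or slightly slow growth can hide a viable strain, which should then be cured of its plasmid, sequenced and assayed as a true null. Our finished isolates, however, lyse when expression stops. They need the supplied protein to live in this medium, so curing would leave nothing to film except possible suppressor mutants.

We will proceed as follows.

1. Grow independent isolates to early exponential phase with arabinose, wash them, and split them into media with and without it.
2. Treat wild type and single mutants carrying empty vector identically, keeping the antibiotic constant.
3. Record the time and position of each cell's first bulge, and compare the midcell fraction using cultures as replicates.
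4. Measure residual PBP1b by immunoblotting parallel samples.

We will describe the cells as lacking PBP1a and depleted of PBP1b.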